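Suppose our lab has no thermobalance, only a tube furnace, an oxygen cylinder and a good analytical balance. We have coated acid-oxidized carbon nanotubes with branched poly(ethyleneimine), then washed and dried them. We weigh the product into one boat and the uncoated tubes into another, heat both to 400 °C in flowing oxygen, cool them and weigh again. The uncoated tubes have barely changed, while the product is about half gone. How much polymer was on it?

You cannot tell yet. Coated tubes appear to burn with their polyamine at temperatures that bare tubes survive. Any balance records that carbon as lost coating, so even after subtracting the blank, you could be two or three times too high. The evidence is limited and indirect, so check by following nitrogen. Get CHN elemental analyses of the product, the uncoated tubes and the same polymer, all dry. From their nitrogen percentages, polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes). Report that figure, and treat the furnace result as qualitative.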